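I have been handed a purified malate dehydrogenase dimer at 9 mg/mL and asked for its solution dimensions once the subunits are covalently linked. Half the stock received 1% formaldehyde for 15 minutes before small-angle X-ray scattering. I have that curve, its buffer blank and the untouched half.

Curves like this arise when someone carries a cell fixation recipe over to purified protein. That dose can cause aggregation within 10 minutes, so my fitted dimensions could be too large. I will remake the sample with 1 mM fresh BS³ cross-linker in amine-free buffer for 30 minutes, then quench with 50 mM Tris, pH 8. BS³ generally preserves scattering for up to an hour. My fallback is 0.1% formaldehyde for 20 minutes at most. Before fitting anything, I will require the background-subtracted curve to match untreated protein, especially at low angles.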